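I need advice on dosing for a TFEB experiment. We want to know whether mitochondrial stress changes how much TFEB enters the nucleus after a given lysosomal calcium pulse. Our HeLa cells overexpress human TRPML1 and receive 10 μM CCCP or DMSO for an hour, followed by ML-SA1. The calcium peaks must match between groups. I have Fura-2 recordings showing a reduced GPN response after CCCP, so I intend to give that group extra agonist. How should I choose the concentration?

You will probably need less agonist in that group. CCCP generates ROS that persistently activate TRPML1, partly draining lysosomes while sensitizing the channel, even when it is overexpressed. Release scales roughly as channel number × open probability × driving force, so improved gating can outweigh the smaller store. Extra agonist would widen the mismatch and confound your TFEB comparison.

1. Prepare separate sister coverslips for GPN and ML-SA1 under both pretreatments. Record in calcium-free solution with 1 mM EGTA, using an agonist series that extends well below saturation.
2. Subtract baselines and calculate CCCP peak ÷ DMSO peak for GPN and for each agonist dose.
3. Interpret the ratios jointly. Expect GPN below one and ML-SA1 above one, suggesting sensitization with continuing leak. If both fall, depletion is likely, though sensitization remains possible. If only ML-SA1 falls, suspect fewer or inhibited channels.
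4. Verify by whole-endolysosome patch clamp, where the pipette sets luminal composition. Your overexpressing cells should show more basal current. Parental cells should show more agonist-evoked current.
5. Repeat with 5 mM N-acetylcysteine and, separately, oxidant-insensitive zebrafish TRPML1.1. Each should largely abolish the basal increase. These controls are established for currents, so check their effect on Fura-2 peaks yourself. Blocking oxidant-activated channels may take 50 μM ML-SI3.
6. Examine lysosomal pH and acute CCCP addition before attributing anything to protonophore action. Direct activation is not expected at this dose, and unchanged LysoTracker staining cannot exclude a modest pH shift.
7. Choose concentrations that give equal peaks on the two measured curves, and confirm the match in your TFEB assay buffer. Include CCCP without agonist, because ongoing release may move TFEB before your pulse.

Do not calculate doses from GPN, which only approximates content and can also release ER calcium. The enhancement may vanish with saturating agonist or almost exhausted stores.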